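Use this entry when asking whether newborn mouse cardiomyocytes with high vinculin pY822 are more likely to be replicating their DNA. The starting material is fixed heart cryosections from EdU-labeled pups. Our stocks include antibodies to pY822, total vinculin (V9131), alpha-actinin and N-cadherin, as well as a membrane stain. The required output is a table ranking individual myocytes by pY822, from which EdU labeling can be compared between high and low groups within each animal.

Rank myocytes by pY822 over their whole area, regardless of V9131 overlap. At this age most pY822 forms cytoplasmic puncta that V9131 fails to recognize, possibly for conformational reasons. Ranking on shared pixels could misclassify cells and create or conceal an association with EdU.

1. Identify myocytes by alpha-actinin and trace them with the membrane stain and N-cadherin, so that outlines do not depend on vinculin detection.
2. Acquire thin confocal planes through cell interiors, because border views omit most puncta.
3. Verify that puncta are missing in newborn Y822F sections, which lack the phosphosite. Phosphatase treatment and a second phospho-antibody are less decisive substitutes.
4. Derive thresholds from negative controls, so that real puncta are not mistaken for background.
5. Score each cell as summed background-subtracted pY822 divided by cell area. Do not divide by V9131, which reports another pool.
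6. Split cells at each animal's median score before viewing EdU, to keep grouping unbiased. Compare EdU-positive proportions using animals as replicates, since cells from one heart are not independent.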